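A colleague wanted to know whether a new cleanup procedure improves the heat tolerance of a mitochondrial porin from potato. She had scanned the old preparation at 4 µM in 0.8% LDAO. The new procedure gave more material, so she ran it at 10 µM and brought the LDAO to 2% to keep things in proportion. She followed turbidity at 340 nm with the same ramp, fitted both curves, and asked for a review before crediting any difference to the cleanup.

These two scans cannot show whether the cleanup helped. Both have about 8,600 LDAO molecules per porin, but the new sample is two and a half times as concentrated in each component. That alone can raise a barrel's aggregation midpoint. The additional detergent seems to help more than the additional protein hurts, and a large surplus of micelles does not mean the benefit has leveled off.

The most important revision is to rerun both preparations at identical protein concentration, detergent concentration and heating rate. She should find suitable values as follows.

1. From one preparation, make a set spanning 4 to 20 µM porin, all in 1% LDAO. Make another at 2.5 µM in 0.5%, 5 µM in 1%, 10 µM in 2% and 20 µM in 4%. Both sets are needed, because the midpoint may fall along the first and climb along the second.
2. Log both concentrations and the molar ratio, taking 1% LDAO as 43 mM.
3. Examine unheated samples for oligomers and for changes in their circular dichroism spectra.
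4. Record turbidity at several ramps from 0.5 to 5°C/min, with a blank for each detergent level.
5. Obtain the midpoint Tm from A(T) = A0 + ΔA/[1 + exp((Tm − T)/w)], also fitting the baseline A0, amplitude ΔA and width w. High detergent with fast heating may remove the transition, in which case there is no Tm to report.
6. Graph Tm against concentration and ramp. Adopt a dilute, properly folded condition in the linear region where the transition finishes.
7. Compare the procedures there using independent refoldings, with parallel circular dichroism melts at 215 nm. Scattering midpoints often lie several degrees lower, so keep the two separate. Neither is an equilibrium value.

The expected trends rest on limited evidence and the mechanism is untested. Her two sets will show whether this porin follows them.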